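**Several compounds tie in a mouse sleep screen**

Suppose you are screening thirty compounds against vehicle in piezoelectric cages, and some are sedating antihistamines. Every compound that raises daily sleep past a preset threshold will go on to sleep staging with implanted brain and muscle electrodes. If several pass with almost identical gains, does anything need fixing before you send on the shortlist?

**Assessment:** A tie causes trouble when it is taken as proof of equal sleep, for example to dismiss duration as the reason two drugs have different effects. Piezo scoring can inflate sleep unevenly, as it does with high-dose doxepin versus lemborexant in amyloid-model mice. Here, the readings only nominate candidates, and every hit will receive EEG/EMG, which will reveal any inflated gain. No conclusion depends on the tie, so piezo alone is appropriate at this stage.

**Action:** Keep the screen unchanged and advance every compound that passes.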